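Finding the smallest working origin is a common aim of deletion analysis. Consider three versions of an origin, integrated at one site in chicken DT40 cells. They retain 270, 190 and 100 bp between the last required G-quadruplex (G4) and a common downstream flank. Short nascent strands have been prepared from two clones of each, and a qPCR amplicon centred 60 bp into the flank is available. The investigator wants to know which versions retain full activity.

A quick comparison with that amplicon could make the shortest origin look strongest, or conceal a real loss of activity. It samples the three constructs at 330, 250 and 160 bp from the G4. Nascent strand abundance forms a peak even when the strands are a kilobase long, and moving less than 200 bp can change the reading about twofold.

The remedy is to hold distance constant and let the primers differ. Count downstream along the G-rich strand from the G4's 3′ end. For a chosen distance D and retained length L, centre the amplicon D − L into the flank. With D = 330 bp, the positions are 60, 140 and 230 bp, each to within about 20 bp.

Calibrate each insert-specific pair on the corresponding genomic DNA, and normalise to a strong endogenous origin, allowing for copy number. Then run all pairs on all clones and plot enrichment against distance. Overlapping profiles suggest equal strength, while shifted or broadened ones cannot be ranked from one amplicon. The twofold estimate rests on little evidence and is not a correction factor.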